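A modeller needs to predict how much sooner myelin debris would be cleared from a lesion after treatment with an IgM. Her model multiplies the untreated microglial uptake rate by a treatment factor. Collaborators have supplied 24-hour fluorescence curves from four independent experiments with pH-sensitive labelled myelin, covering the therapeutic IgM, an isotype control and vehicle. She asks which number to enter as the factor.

The factor must share the model's baseline, which is untreated uptake. Let the background-subtracted vehicle signal be V. If the therapeutic antibody multiplies uptake by a, its signal is T = aV. Control IgM has its own multiplier, b, giving C = bV. Hence:

T/V = a, C/V = b, and T/C = a/b.

The customary isotype ratio equals a only when b is 1, yet control IgM can suppress myelin uptake. Suppose a were 1 and b were 0.7. The model would receive 1.43 and, with clearance time inversely proportional to rate, predict a 30% shorter wait from an inactive treatment.

She should therefore calculate T/V from curve areas within each experiment, average the logs, and exponentiate the mean and its confidence limits. That estimate is her factor, provided fluorescence is a fair proxy for uptake rate. Faster uptake is supported only if its interval exceeds 1, and specificity additionally requires T/C to pass. Because evidence for suppression covers just one control product, she should measure b from these plates and report all three ratios.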